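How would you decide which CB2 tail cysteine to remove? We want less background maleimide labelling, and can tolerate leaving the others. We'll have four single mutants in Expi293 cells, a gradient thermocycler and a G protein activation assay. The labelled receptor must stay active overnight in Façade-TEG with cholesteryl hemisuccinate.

Your protein is made in one environment and used in another, so you have a choice of where to test it. Contacts that matter little in the first can become crucial in the second, which reshuffles the candidates. Heating crude membranes would be easiest, but could steer you towards a mutant that won't last the night.

In CB2, the palmitoylation-site mutant is that trap: normal in membranes, markedly unstable when purified. Meanwhile, a mutant that membranes would rule out can be nearly as good as wild type in detergent.

Make small preparations of wild type and every active mutant in your final buffer, keeping ligand and cholesteryl hemisuccinate constant. You need only about 20 ng per reaction. Rank them by the fraction of activity left over time at 40–42 °C. Find the palmitate directly by tandem mass spectrometry, skipping reduction and alkylation because reductants can strip it off. Leave that cysteine alone, and remove whichever other one costs least in detergent.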